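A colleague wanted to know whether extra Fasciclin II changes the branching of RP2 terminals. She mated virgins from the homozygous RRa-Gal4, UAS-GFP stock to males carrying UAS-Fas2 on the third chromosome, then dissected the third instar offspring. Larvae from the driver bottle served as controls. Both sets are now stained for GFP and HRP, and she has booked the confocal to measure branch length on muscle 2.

Rebuild the cross so that the dissected larvae inherit the driver from both parents. Recombine UAS-Fas2 onto the driver-GFP chromosome in females, verify all three transgenes, and mate the recombinant to the homozygous driver stock. If the recombinant is kept over TM6B marked with Tubby, take the non-Tubby larvae.

Her present experimental animals have one driver copy, which at this age generally reveals just aCC on muscle 1. RP2 endings on muscles 2, 9 and 10 appear with two. Unchanged branching would therefore say little about Fas2 in RP2. Worse, her controls have two copies, so the difference in GFP could look like terminal loss. The new cross removes that mismatch. Her existing experimental slides remain useful for aCC if she adds heterozygous controls.

Not every lab sees this dosage dependence, so she should first compare how often muscle 2 terminals are labeled with one and two copies under her conditions. She should then verify excess Fas2 in RP2 and measure only branches she can trace to it.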